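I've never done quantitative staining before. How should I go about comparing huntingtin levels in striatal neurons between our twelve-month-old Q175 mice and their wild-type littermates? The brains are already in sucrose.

I'd use immunofluorescence and measure diffuse huntingtin and aggregates separately, because at twelve months much of the mutant protein is in inclusions that ordinary antibodies detect poorly.

1. Once the brains sink, freeze them and cut 30 µm coronal sections. Aim for six or more mice per genotype and four matched sections each.
2. Use rabbit D7F7 for total huntingtin, with guinea pig NeuN and DAPI. On adjacent sections, use EM48 or MW8 for aggregates, with mouse-on-mouse blocking. Avoid DARPP-32 for selecting neurons, since it falls in Q175.
3. Pilot 1:250, 1:500 and 1:1,000, with and without citrate retrieval at 80 °C for 30 minutes. Include a no-primary control. Wild types should lack inclusions.
4. Stain all animals together, blocking in 5% serum with 0.3% Triton and incubating overnight at 4 °C. Put huntingtin in far red to reduce lipofuscin interference.
5. Image blind on a confocal, using identical settings and depth. Set exposure on your brightest sample so nothing saturates.
6. Measure background-subtracted intensity within NeuN outlines and the percentage of neurons with inclusions, then compare one average per mouse.

Weaker diffuse staining in Q175 may reflect sequestration as well as lower expression, so confirm any difference by western blot if you can get unfixed striatum.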